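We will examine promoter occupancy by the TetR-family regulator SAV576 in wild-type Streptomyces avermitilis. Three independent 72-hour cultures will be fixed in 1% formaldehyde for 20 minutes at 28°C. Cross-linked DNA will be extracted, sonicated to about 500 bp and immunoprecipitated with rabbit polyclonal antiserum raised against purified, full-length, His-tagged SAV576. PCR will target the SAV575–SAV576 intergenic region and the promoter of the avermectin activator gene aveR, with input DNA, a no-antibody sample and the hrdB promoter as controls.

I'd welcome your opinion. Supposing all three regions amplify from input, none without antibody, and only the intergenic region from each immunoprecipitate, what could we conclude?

The input shows that all three targets can amplify, while the no-antibody sample argues against DNA sticking to beads. The absence of hrdB and aveR from the immunoprecipitates also argues against general chromatin capture by the serum.

Cross-reactivity deserves consideration because Streptomyces has many TetR-family proteins. However, their similarity lies mainly in the small DNA-binding domain, and the remainder usually diverges considerably. To explain the result, another protein would have to be efficiently recognised and occupy this particular region while SAV576 did not. That is much less likely than SAV576 binding beside its own gene, as TetR regulators commonly do. Immunoprecipitation from a deletion mutant would formally test it.

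The aveR negative is more limited, because weak binding or occupancy at another growth stage could be missed. Still, the positive region shows that fixation and precipitation worked in those samples.

The reasonable conclusion is that SAV576 occupies the SAV575–SAV576 intergenic region in vivo at 72 hours, with no detectable occupancy at the aveR or hrdB promoters. Any effect on aveR is therefore probably indirect under these conditions. Fragments of about 500 bp cannot locate the exact operator, and occupancy alone does not establish repression or activation.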